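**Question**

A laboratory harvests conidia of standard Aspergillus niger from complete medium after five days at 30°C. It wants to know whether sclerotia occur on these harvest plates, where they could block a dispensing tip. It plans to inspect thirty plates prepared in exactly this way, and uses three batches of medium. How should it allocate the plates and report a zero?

**Model answer**

A negative from comfortable conditions can understate an ability that needs some further trigger. Indeed, this fungus looks unable to make sclerotia on ordinary media, yet forms many on malt extract agar with 1% Triton X-100.

That hidden capacity misleads only when the conclusion extends beyond the conditions tested. Here the question concerns the harvest plates themselves, so what the strain could do elsewhere cannot change the answer.

Keep the routine medium and use ten plates from each batch, inoculated on separate days. Inspect them under a stereomicroscope at the normal harvest time. Report a zero as "no sclerotia on thirty plates of complete medium after five days at 30°C".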